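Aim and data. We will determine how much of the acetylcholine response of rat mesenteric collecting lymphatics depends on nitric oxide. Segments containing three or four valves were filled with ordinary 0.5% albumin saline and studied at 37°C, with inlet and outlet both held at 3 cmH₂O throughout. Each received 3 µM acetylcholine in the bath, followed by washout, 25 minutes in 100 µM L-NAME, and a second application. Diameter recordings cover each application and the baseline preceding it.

Use the standard paired comparison of acetylcholine responses before and after L-NAME. For each application, calculate percentage slowing as 100 × (1 − treated frequency/preceding baseline frequency), then report the mean within-vessel difference with its confidence interval.

Segments this long cause trouble when the stimulus is imposed flow: small gradients probably generate too little shear, and the arginine added to restore responsiveness competes with L-NAME. Here the end pressures were equal and the stimulus was a drug, which slows healthy long segments without supplementation. No separate blockade group is needed.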